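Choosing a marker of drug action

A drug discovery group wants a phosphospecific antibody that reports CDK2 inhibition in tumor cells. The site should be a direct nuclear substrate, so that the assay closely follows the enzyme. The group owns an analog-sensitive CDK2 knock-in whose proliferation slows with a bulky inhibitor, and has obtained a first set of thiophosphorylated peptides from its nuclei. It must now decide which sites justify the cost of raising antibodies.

Marker selection is limited by the depth of the substrate map. Slowed growth shows that the engineered enzyme is inhibitable, yet the same cells may transfer too little label to expose the best sites. Unless the first experiment produced strong specific signal and familiar substrates such as RB, the map should be rebuilt with more kinase.

The decisive step is to express tagged analog-sensitive CDK2 on top of the knock-in alleles. An immunoblot must show increased protein, and immunoprecipitation must show association with cyclin E or A. Such supplementation can enlarge a map severalfold, although experience is slight and concerns CDK12, so the benefit must be checked directly.

At least two replicates of about 1 mg nuclear protein are required. Analog-treated wild-type nuclei and ATP-treated overexpressing nuclei define the background. Cells are swollen on ice (15 minutes) in 10 mM HEPES pH 7.4, 10 mM KCl, 2 mM MgCl₂ and protease inhibitors, then Dounce homogenized. Nuclei are sedimented through 30% sucrose at 1,000 × g for 10 minutes and washed three times. They are rotated in 2 mL of this buffer, supplemented with 0.5 mM MnCl₂ and 100 µM 6-PhEt-ATP-γ-S and lacking ATP and GTP, and collected after two hours at 30°C.

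Portions are alkylated with p-nitrobenzyl mesylate and blotted for thiophosphate ester. Digestion, enrichment and mass spectrometry proceed once the supplemented line clearly outlabels the controls and the original knock-in. A site qualifies by appearing in each replicate and no control. Known substrates should be among those recovered, though absence never excludes a protein.

A marker must also respond at natural kinase abundance, whereas overexpression can generate artificial targets. Candidates are therefore compared with phosphoproteomics of inhibitor-treated cells lacking the transgene. Inhibiting CDK1 as well can uncover shared sites, which may be real substrates but poor CDK2 markers. Antibodies are best raised against sites that decline with selective inhibition and are confirmed with purified kinase.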